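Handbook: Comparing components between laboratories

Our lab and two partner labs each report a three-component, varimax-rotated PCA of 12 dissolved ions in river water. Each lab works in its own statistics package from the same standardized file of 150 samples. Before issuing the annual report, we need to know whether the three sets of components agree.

These loading tables arise from analyzing one dataset three times. Separately sampled groups carry different noise, which depresses congruence and calls for joint fitting. Here the noise is identical, so direct comparison works.

1. Match component order and signs, because both are arbitrary.

2. Calculate Tucker congruence, Σab/√(Σa²·Σb²), for each matched pair of loading vectors to quantify agreement.

3. Expect values near 1 and apply the usual .95 cutoff. Investigate any shortfall by checking data import, rotation settings, and convergence, because sampling cannot explain it.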